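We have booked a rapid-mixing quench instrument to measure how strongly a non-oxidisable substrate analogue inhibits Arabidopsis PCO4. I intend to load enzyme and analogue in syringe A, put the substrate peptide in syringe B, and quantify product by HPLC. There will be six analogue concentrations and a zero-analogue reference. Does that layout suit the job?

Taken at face value, your curve could understate inhibition or even show activation. While PCO4 sits in syringe A with an unreactive mimic, it can become several times more active, a change your reference never undergoes.

Move the analogue to syringe B so that both peptides reach the enzyme together. Divide each initial rate by the zero-analogue rate, and estimate potency from that series. Then run your original layout separately, with a fixed six-minute hold and its own reference. Higher ratios there suggest priming, while lower ones suggest slow inhibition.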